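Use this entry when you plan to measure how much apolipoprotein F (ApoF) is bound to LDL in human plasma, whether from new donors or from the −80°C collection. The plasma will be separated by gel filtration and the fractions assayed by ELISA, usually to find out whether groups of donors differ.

1. Choose plasma frozen for two months or less whenever possible. In practice, the LDL peak loses about a fifth of its ApoF by six months, and most with prolonged storage.
2. For older plasma, match storage time and anticoagulant across groups to keep them comparable.
3. Assay from before LDL to beyond albumin, because storage produces a 96 kDa ApoF peak, likely shed from LDL.
4. Total concentration times fraction volume over the LDL and 96 kDa peaks, then divide by plasma volume loaded. This is not shown to reproduce pre-storage values, so label it an estimate.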